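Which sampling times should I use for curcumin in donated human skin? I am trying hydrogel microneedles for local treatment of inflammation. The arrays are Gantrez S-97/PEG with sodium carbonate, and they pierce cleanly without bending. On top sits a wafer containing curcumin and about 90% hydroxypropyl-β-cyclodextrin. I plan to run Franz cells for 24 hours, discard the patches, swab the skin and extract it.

Your wafer puts concentrated cyclodextrin against Gantrez/PEG, a combination that can strand needle tips in skin by 24 hours despite good dry strength. Settle that before scheduling samples. After full wear, keep the patches, postpone swabbing, and use a microscope to match material in the pores to shortened needles. Run wafers with glucose replacing cyclodextrin alongside, which should leave tips attached. If only cyclodextrin causes breakage, move to citric-acid-crosslinked PVA/PVP, which seems resistant, and repeat the check. Evidence is sparse and from porcine skin, so verify whichever pairing you adopt.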